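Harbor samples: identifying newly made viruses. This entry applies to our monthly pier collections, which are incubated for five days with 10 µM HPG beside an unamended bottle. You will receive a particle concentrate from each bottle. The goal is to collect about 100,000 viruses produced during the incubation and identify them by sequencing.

Allow six hours for the click reaction. Virions are barely detectable, and the customary half hour may leave them unresolved.

1. Wash both concentrates three times with 0.02 µm-filtered PBS on 100 kDa filters to remove free HPG.
2. Bubble all solutions with argon. This keeps copper active and should protect DNA.
3. Prepare fresh 250 µL reactions containing 0.5 mM CuSO₄, 2.5 mM THPTA, 25 mM each of aminoguanidine and sodium ascorbate, and **only 0.1 µM AF647-picolyl-azide**. Scarce dye probably reduces nonspecific sticking.
4. **Incubate for six hours**, capped with minimal headspace, in darkness at room temperature. Dilute dye needs time.
5. Filter-wash away the reagents, add SYBR Gold to mark nucleic acid, keep at 4 °C and sort within 12 hours.
6. Gate on AF647 and side scatter above the identically clicked control, which accounts for chlorophyll.
7. Lyse with liquid nitrogen and alkali, then use multiple displacement amplification because DNA is scarce.

This timing is not a proven optimum. Accept 30 minutes only if split samples show adequate separation from their controls.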